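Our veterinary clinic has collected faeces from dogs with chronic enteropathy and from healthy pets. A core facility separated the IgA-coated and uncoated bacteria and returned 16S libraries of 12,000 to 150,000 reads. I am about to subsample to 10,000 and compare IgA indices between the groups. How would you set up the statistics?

Save each dog's log2(coated reads / uncoated reads) before subsampling, and use it as a covariate. The index can retain a dependence on this ratio even once library sizes match. How strongly is not well known, so plot the ratio by group and test it in index ~ disease + log_ratio + batch + age + sex, correcting for multiple taxa. Show disease effects with and without it, because real coating changes might also move the ratio. Should sick and healthy dogs occupy nearly separate ranges, regression cannot untangle illness from depth.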